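Can a sensible filter reject exactly what you are seeking? In crude preparations of algal fat droplets, a true coat protein may be no more concentrated than in control fractions, possibly because contaminants dilute it. An enrichment requirement discards it. Whenever a rule demands something that only some true cases possess, the survivors make that trait look universal.

**Exercise.**

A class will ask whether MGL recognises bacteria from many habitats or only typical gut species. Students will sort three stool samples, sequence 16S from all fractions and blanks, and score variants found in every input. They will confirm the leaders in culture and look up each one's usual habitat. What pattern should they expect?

**Solution.** Input detection corresponds to the enrichment requirement, although here it penalises scarce candidates. Mostly gut residents will qualify, so the confirmed binders will be mostly gut residents, whatever MGL's real range. The class could mistake its filter for the lectin's preference.

Skin or environmental taxa that are undetected in inputs but recur in positive fractions can be specific binders. List them without scores, and demote those found at similar levels in blanks or cell-matched negatives. Test pure cultures alongside the leaders, requiring inhibition by 100 mM GalNAc and by 10 mM EGTA. Count those that pass as binders, without claiming that they live in the donors.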